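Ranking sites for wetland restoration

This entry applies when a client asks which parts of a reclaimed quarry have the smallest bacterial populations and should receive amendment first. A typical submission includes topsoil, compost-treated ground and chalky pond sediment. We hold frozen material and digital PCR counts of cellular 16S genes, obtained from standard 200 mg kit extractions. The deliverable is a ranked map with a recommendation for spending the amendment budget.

1. Before ranking, test whether solids in the bead tube reduce recovery in each material. Even normal loads can lose more DNA than attached cells add, making populated ground look barren.
2. Spike replicates with distinguishable gram-positive and gram-negative cells, about 10^7 each, and wait 15 minutes. Whole cells experience lysis losses that free DNA misses.
3. Wash three times in 0.12 M sodium phosphate (pH 8), settling solids at 500×g for 10 minutes. Collect cells from the pooled washes at 10,000×g for 30 minutes. Spin at 4 °C.
4. Extract cells, solids and both together in identical buffers, so that only the contents differ. Assay single-copy spike targets, diluting to check inhibition. Percent recovery is 100 × copies/µL of eluate × elution volume ÷ copies added.
5. Exclude solids wherever they lower yield. They often help in soil, compost and sludge, yet can push sediment below 1%. Experience varies between labs, so follow your own test.
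6. Compare native 16S yields and profiles, because resident cells may cling harder. Then re-extract and rank.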